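Will your label still work in your sickest sample? Users who track infection with a fluorescent virus can find that it doesn't. Infected cells fuse, begin to die and lose their glow, although clusters of their nuclei remain on the plate. Software calls them uninfected. Whenever damage erases the identifying signal, something present can be recorded as absent.

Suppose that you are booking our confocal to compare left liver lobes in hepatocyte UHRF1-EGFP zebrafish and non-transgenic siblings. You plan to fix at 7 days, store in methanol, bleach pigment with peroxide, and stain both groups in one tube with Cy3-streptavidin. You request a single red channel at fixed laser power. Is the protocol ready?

This protocol also finds affected cells through a signal that they must sustain. UHRF1 takes the place of infection, and the biotin bound by streptavidin replaces the viral reporter. Transgenic livers lose this staining between days 5 and 7, probably from declining hepatocyte function, while siblings keep it. Even from a shared tube, your images would exaggerate shrinkage.

We would ask for revisions first. Just as nuclei reveal the dark infected cells, EGFP reveals these unstained livers, so omit the bleach and add the green channel. Use anti-GFP if fixation and methanol destroy fluorescence. Bring 5-day transgenics too, and trace their lobes independently in both colours. If the areas agree, measure transgenics by EGFP and siblings by Cy3. Because EGFP itself depends on an active hepatocyte promoter, check some 7-day livers anatomically, and record lost staining as its own phenotype.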